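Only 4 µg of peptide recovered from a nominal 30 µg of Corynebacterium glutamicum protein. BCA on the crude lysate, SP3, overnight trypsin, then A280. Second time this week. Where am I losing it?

I suspect much of that 30 µg was never available to digest. C. glutamicum is hard to break, and BCA on crude lysate also responds to unbroken cells, debris and reductants such as DTT or TCEP. Spin at 16,000 g for 10 minutes, then reassay the supernatant against standards in the same buffer. If the value collapses, heat in 2 to 4% SDS at 95 °C and bead beat with 0.1 mm beads for about six 45-second rounds. Clarify and assay before reducing.

If the input holds up, look at SP3. Shear viscous DNA, bind near neutral pH with 10 µg of beads per µg of protein in 50 to 70% ethanol, and wash gently with 80% ethanol. Don't let the beads dry hard or pipette the clumps, which stick to tips. Digest with shaking in 50 mM ammonium bicarbonate with trypsin at 1:50, then pool the supernatant with one bead rinse.

One gel will separate these possibilities. Run equivalent fractions of clarified input, unbound supernatant and an SDS boil of the digested beads beside a known amount of E. coli lysate. Weak input means poor extraction, unbound protein means failed binding, and protein on the beads means poor digestion.

If all looks right, check with a fluorometric peptide assay, as A280 is unreliable in dilute digests. Recovering half or more is reasonable, and 4 µg still covers several nanoLC injections.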